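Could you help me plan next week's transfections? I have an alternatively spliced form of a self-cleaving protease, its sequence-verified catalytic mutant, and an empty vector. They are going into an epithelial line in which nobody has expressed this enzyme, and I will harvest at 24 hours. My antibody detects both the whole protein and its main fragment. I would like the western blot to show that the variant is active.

A fragment band records a cut without identifying the enzyme responsible. Your mutant loses self-cleavage but keeps its cleavage sites, and a new isoform in new cells may be processed quite differently. In melanoma cells, for instance, wild-type and mutant calpain-3 hMp84 give similar fragments and plenty of intact protein, yet damage comes essentially from the wild type alone.

Run all three samples together, and calculate the share of each construct's signal found in fragments. Credit your protease only with the share lost in the mutant. Base your activity claim on cleavage of a substrate.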